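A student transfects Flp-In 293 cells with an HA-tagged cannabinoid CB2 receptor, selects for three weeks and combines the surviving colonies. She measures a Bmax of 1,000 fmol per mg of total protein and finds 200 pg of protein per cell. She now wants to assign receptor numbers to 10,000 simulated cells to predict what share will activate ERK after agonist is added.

Question 1. What do her data establish?

Answer. They fix only the mean, M = 0.602 × 1,000 × 200, or about 120,000 receptors per cell. Neither resistance nor a common locus makes a pool behave like a clone. Some receptors express evenly, while others span undetectable to very high levels. If half her cells were negative, a uniform model would double the number of expressers and halve their receptor load.

Question 2. What should she simulate today?

Answer. She should compare narrow and broad cases at fixed M. She can make a fraction f of 0, 0.25 or 0.5 negative, trying both zero and a small count for those cells. The rest are lognormal, with σ² = ln(1 + c²) and μ = ln[M/(1 − f)] − σ²/2, for CVs c from 0.35 to 1.5. These settings test sensitivity and are not estimates.

Question 3. What if the predicted share differs between cases?

Answer. She must measure the distribution. She should stain HA in the compartment her radioligand reaches, set the threshold with parental cells, and resample background-corrected intensities scaled to average M, checking that the negatives and brightest cells are reproduced.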